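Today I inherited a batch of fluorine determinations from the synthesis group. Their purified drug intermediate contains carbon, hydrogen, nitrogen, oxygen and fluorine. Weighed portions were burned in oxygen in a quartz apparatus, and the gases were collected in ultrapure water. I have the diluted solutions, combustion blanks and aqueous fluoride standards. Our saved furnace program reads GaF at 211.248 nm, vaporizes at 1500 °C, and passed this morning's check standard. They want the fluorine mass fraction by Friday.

I should run the saved program as it stands. The only setting that gave me pause was 1500 °C, since GaF forms well at 1200–1300 °C. With a mineral extract I would turn it down, because extra heat lets calcium depress recovery, probably through CaF formation, and strengthens the phosphate spectrum under the analytical line.

Those effects need calcium or phosphorus in the furnace. This compound contains neither, and its combustion gases went into ultrapure water. There is no source of either interferent for the heat to act on. A modest loss of sensitivity from running above the optimum will affect standards and samples alike, so redeveloping the program would gain me little.

I will aim for about 0.1 mg/L fluoride, remain below roughly 0.4 mg/L, and include our usual spikes and carryover blanks. After subtracting the combustion blank, I will multiply each concentration by its dilution factor and collection volume, then divide by the mass burned. That gives the fraction they asked for.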